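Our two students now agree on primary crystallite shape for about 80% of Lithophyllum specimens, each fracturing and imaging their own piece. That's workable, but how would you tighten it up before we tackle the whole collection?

First find out whether they disagree about the images or are seeing different material. Have each score the other's existing images blind, including some specimens they agreed on. That costs no SEM time.

- If they disagree on the same image, tighten the definitions. Make a reference sheet of typical and borderline examples, and allow "mixed" and "unscorable" so that nobody forces a call.
- If they agree on images but their pieces differ, which is my guess, standardise the sampling. Use longitudinal fractures, the same tissue, and identical coating and magnification. I'd score the hypothallus, either basal or overgrowing a buried conceptacle, because its rhomboidal plates tend to be regular, while perithallial and epithallial ones often look granular. This may not hold in your species, so compare tissues in a few specimens first. Score plates face-on, excluding altered tissue, the radial secondary crystals and the granular lumen lining.
- If two pieces still differ consistently in the same tissue, check for overgrowth by a second species and consider sequencing both.

Score five to ten separate walls per piece and record the tissue and proportions, so that one odd field can't decide the result. Then test 20 to 30 fresh specimens, aiming for about 90% agreement and a Cohen's kappa near 0.8, since raw agreement flatters you when one shape dominates.

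For the full collection, allocate specimens randomly so that student isn't confounded with site, and have both do every tenth specimen to catch drift.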